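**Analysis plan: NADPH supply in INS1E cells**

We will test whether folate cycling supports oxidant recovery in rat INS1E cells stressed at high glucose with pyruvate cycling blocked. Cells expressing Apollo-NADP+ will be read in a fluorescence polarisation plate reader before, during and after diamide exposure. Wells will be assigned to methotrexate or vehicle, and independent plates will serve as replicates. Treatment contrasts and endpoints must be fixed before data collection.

The conventional analysis would compare half-times after dosing inhibitor and stressor together, but both choices can hide an effect. In embryonic zebrafish beta cells stressed for eight hours, methotrexate confined to the final hour lowers the recovery plateau with no detectable half-time change. Continuous methotrexate abolishes that drop. INS1E cells likely use folate cycling under our conditions, but the timing needs checking in them.

Each plate will therefore carry vehicle, final-hour and continuous methotrexate arms, all stressed for eight hours, plus unstressed and unresponsive-sensor controls. We will read anisotropy, r, over five minutes of baseline, five of diamide and ten of washout.

The primary endpoint will be r(20 min) − r(5 min). The secondary endpoint will be time to half of each well's own recovery. Phases will be fitted separately with a free plateau, and we will compare absolute baselines and the depth and speed of oxidation.

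Should neither schedule lower the plateau, we will verify stress and drug delivery, then try LY345899. Our primary contrast will be final-hour methotrexate against stressed vehicle.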